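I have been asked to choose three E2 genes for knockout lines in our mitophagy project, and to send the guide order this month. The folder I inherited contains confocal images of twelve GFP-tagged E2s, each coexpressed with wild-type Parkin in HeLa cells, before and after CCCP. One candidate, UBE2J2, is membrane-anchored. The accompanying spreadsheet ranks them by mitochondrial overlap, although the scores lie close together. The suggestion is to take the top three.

My knockout choices will be only as good as this ranking, so I need to ask whether a real partner would have scored well. It might not have. An E2 leaves Parkin after transferring ubiquitin, and its GFP fusion can look diffuse throughout. I could spend months on genes chosen from noise.

I need to stall the contact and multiply it. Parkin C431A blocks transfer, but with GFP or HA it reaches mitochondria poorly, because it cannot deposit ubiquitin to make more docking sites. A self-associating tag gets around that, probably because each molecule bound to phospho-ubiquitin brings others along. Making the E2 multivalent too should turn brief contacts into foci.

Here is my plan.

1. I will coexpress Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green, in cells with intact PINK1.
2. I will retain the E2 catalytic cysteines, since loaded ubiquitin stabilizes binding. I will remove the UBE2J2 transmembrane anchor, since anchored fusions can distort organelles.
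3. I will confirm that Ash-Parkin C431A translocates in our cells, because the evidence for this comes from overexpression in one line. Adding A320R should prevent it by disrupting phospho-ubiquitin binding.
4. I will image before and after CCCP, alongside vehicle. For each cell, I will divide the green intensity overlapping a mitochondrial marker by total green intensity. I will rank by the increase, because some fusions are nuclear or punctate from the start.
5. I will include Azami-Green alone and binding-defective UBE2L3 F63R to define background.
6. I will verify ubiquitin loading for each hit, then test it with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions. Some E2s bind well yet support little ubiquitination.

The guide order should wait for E2s that both bind and work. Whether mitophagy needs them is then a question for the knockouts.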